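# Unwashed glass vials add a false arginine signal in HPAEC-IPAD

When measuring dilute arginine by anion-exchange chromatography with integrated pulsed amperometric detection (HPAEC-IPAD), you might expect new glass vials to be inert, or at worst to lower readings through adsorption. Instead, unwashed glass adds signal. Even pure water in these vials gives a peak that overlaps arginine and grows during storage. In 1.5 mL vials, expect roughly 0.6 µmol/L of apparent arginine when fresh and about 2.4 µmol/L after a week at 4 °C.

The unwashed glass surface is the source, and its signal counts as arginine because arginine is barely retained and elutes in the same early position. Arginine solutions can therefore read high, and a sample near 5 µmol/L can read roughly 50% too high after a refrigerated week.

The effect is known for one supplier's vials and micro-inserts on an AminoPac PA10 column. Whether it comes from manufacturing residue or the glass itself isn't established, nor is its extent with other suppliers, lots or deactivated glass.

Use polypropylene vials for samples, standards and blanks. Water in them gives only a slight, stable negative signal at arginine's position, even after a refrigerated week. If you need glass, soak it in detergent for 12 hours, rinse it thoroughly with pure water and dry it at 80 °C. This removes the peak from fresh water blanks, although whether it stays away during storage isn't established.

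Changing vials does not remove interference from the medium. Corn steep liquor medium gives its own overlapping peak and inflates arginine readings even in polypropylene, mainly early in fermentation. For that medium, use reversed-phase UHPLC with charged aerosol detection, which recovers arginine to within about 10%. Its quantification limit is higher, about 10 rather than 0.3 µmol/L, and it does not separate glucose from xylose.

On that reversed-phase method, water in unwashed glass also shows early peaks that grow with storage, but they elute far from arginine, so freedom from vial bias is inferred from retention times. One peak lies close to glucose and xylose. Limited evidence suggests it barely affects them near 12 mg/L, but its effect at lower concentrations isn't established.

Before blaming adsorption or trusting your vials, inject pure water from both glass and polypropylene, fresh and after your longest holding time, alongside a low arginine standard. If no peak appears at arginine's position, your glass does not add this bias and you can keep using it. If a glass-only peak is large enough to matter for your lowest sample, switch to polypropylene, or wash the glass and repeat both blanks.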